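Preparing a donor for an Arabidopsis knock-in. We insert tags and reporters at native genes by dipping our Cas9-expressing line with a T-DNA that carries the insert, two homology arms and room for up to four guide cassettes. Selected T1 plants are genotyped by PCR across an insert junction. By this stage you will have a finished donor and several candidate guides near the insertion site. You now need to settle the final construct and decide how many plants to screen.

1. Measure indels for each guide alone in about twenty transformants of our Cas9 line. Rankings from all-in-one vectors may not transfer.

2. Build the donor with one cassette of the winner. If it gives a few percent precise knock-ins, leave the other slots empty. Further cassettes, identical or different, may add no cutting and can reduce precise yield severalfold.

3. Call a plant precise only when primers outside both arms amplify the correct full-length allele. Record junction positives separately, because they can stay plentiful while precise events disappear.

4. If targeting is poor, try the runner-up guide alone and a construct with three or four cassettes. Poor targeting is where additions can help. They are also reasonable when guides cannot be tested.

5. Screen about 3/p plants, where p is the precise rate, for a 95% chance of at least one event.

6. Grow the original construct beside any alternative, compare indels, and compare precise counts by Fisher's exact test. Evidence for this rule is limited and labs report mixed results, so check it at your locus.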